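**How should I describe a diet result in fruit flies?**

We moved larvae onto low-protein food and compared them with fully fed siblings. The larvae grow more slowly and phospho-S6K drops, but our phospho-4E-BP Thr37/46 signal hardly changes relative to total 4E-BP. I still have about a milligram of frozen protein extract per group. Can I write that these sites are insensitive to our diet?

**Best answer**

Hold off, because Thr37/46 antibodies commonly detect both singly and doubly phosphorylated protein. If the diet turns double into single, the gain in one can cancel the loss of the other on your blot. You can check using your extracts.

1. From the fly sequence, pick a protease that leaves both sites and the epitope on one peptide.
2. Digest 100–200 µg per sample. Give every digest the same amount of heavy synthetic standard for each phosphoform and for an unmodified 4E-BP peptide, then desalt.
3. Pull down the phosphopeptides with your blotting antibody coupled to beads. Capture the unmodified peptide with its own antibody on separate beads.
4. Measure by MALDI, where the second phosphate adds 79.97 Da.
5. For each form, calculate (light/heavy on low protein) ÷ (light/heavy on full food). Divide by the corresponding result for the unmodified peptide.

Keep the two fold changes separate. A falling double form with a rising single form means the sites do respond. If both hold steady across biological replicates, your wording is justified. Naming the site on the single form requires MS/MS.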